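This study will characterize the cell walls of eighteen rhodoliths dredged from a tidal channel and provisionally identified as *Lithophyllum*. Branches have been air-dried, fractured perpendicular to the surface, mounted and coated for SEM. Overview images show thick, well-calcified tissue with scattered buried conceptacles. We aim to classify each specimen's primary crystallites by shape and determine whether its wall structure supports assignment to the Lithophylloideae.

**Tissue selection.** Shape will be scored in the hypothallus. Although the perithallus offers far more wall, its primary crystallites often appear ragged or granular, which could put plate-bearing specimens in the wrong class. At low magnification, we will seek the basal layer or, failing that, prostrate cells covering a buried conceptacle roof near the pore canal.

**Scoring.** We will image boundaries between adjacent filaments and assess only the outermost wall layer, excluding radial secondary rods and the granular lumen lining. Thin, tightly packed rhomboids about 0.3–0.4 µm across must be seen face-on in several cells, since edge-on plates mimic rods. Every score will name its tissue, and comparisons will be tissue-matched.

**Missing tissue.** Without hypothallus, we will examine epithallial and meristem side walls. Irregular grains alone will be recorded as undetermined.

**Interpretation.** Rhomboidal plates with radial secondary rods will support subfamily placement but will not identify species. Evidence for this tissue preference is qualitative, and other laboratories report mixed results, so the operator will first verify it in a sequenced *Lithophyllum*.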